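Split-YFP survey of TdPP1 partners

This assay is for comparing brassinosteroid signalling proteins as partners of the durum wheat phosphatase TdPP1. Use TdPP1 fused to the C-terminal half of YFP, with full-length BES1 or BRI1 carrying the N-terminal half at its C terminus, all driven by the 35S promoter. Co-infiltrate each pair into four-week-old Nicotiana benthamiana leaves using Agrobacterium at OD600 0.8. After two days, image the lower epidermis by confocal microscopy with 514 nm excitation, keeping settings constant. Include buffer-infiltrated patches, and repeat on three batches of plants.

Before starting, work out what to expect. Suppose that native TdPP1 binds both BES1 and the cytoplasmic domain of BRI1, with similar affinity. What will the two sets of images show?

Split YFP works most simply with soluble proteins that accumulate well and can bring their tags together in one compartment. BES1 fits that description, and PP1 catalytic subunits generally occupy both nucleus and cytoplasm. BRI1, however, is a large membrane receptor that must fold and pass through the secretory pathway, so its fusion could be scarce or badly placed and stay dark despite binding.

For that to happen, the tag would have to be inaccessible or the receptor nearly absent. BRI1 crosses the membrane once, with its C terminus in the cytosol, so the YFP half follows the very domain that TdPP1 binds, on a flexible tail. The receptor tolerates C-terminal fluorescent tags, and two days of 35S expression in these leaves is normally sufficient. Reconstituted YFP is also essentially irreversible, so even brief encounters build up signal. Lower abundance may dim the image, but is unlikely to erase it.

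That same irreversibility lets overexpressed halves assemble without specific binding, which buffer patches cannot reveal. This would not change the prediction for two true partners, but demonstrating specificity requires a non-binding protein in each compartment, expressed at a similar level.

Both pairs should therefore fluoresce, in different places. TdPP1 with BES1 should give mainly nuclear signal, probably with some in the cytoplasm. TdPP1 with BRI1 should give a thin outline of the jigsaw-shaped epidermal cells at the plasma membrane, perhaps with some endosomal spots or endoplasmic reticulum, and no signal within the nucleus. Buffer patches should show only autofluorescence. The BES1 nuclei may well look brighter, but this would reflect abundance and local concentration and would not indicate tighter binding.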